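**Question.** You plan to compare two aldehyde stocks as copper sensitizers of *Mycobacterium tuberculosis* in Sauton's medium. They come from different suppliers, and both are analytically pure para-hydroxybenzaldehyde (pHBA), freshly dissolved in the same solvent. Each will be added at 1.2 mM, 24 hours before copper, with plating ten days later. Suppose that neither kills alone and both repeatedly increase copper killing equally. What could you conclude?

**Model answer.** Two candidates are being judged under one setting. That can distort a ranking when their requirements differ, because the setting suits one better. In simulations, for instance, scaling all charges by one factor can make calcium bind too weakly relative to magnesium, probably because bound calcium keeps more of its charge.

Timing can do this to aldehydes. Methylglyoxal sensitizes when added with copper but protects when added beforehand, whereas pHBA sensitizes with a day's lead and appears protective without it.

Here, however, both bottles contain the same pure compound, so no schedule can favour either. The stocks are equivalent sensitizers at this dose, within the assay's precision. Use either at 1.2 mM, 24 hours before copper, as planned.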